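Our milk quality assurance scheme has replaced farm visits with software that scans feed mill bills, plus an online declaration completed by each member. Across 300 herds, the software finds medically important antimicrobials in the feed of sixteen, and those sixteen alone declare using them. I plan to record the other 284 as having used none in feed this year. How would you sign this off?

Hold off on the 284. Premixes sold by veterinarians bypass mill bills and can go undeclared, so both tools may miss the same herds, perhaps half of all users. That estimate is tentative, so check it directly.

Obtain prescriptions and sales from every member's veterinary practices. Trace each prescription to a mill delivery, a veterinary sale or no purchase. Count herds with a purchase or declared use in any source, and list unfilled prescriptions separately. Meanwhile, report "at least sixteen herds" and explain that direct veterinary supply remains unchecked.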